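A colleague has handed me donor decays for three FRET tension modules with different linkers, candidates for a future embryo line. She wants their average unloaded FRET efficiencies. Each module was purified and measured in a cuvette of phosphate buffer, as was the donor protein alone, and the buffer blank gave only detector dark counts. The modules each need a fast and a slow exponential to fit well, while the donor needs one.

My one real decision is whether the fast component belongs in the answer. In tissue I would treat it as probable autofluorescence, estimate it from the whole field and leave it out of the sensor's lifetime. But these are purified proteins with a dark blank, and the donor alone shows no fast term. Here it reflects strongly quenched donors, so discarding it would understate FRET.

I'll do the ordinary calculation. After fitting with the instrument response and a constant background, I'll take the amplitude-weighted lifetime, τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂), and calculate E = 1 − τ/τ(donor-only). I'll call these apparent efficiencies, because any molecules with immature acceptors count too.

Is “unloaded” safe? That becomes doubtful when a truncated protein inside a cell stands in for zero force. Those controls mostly read shorter than their sensors, but can read longer at the mouse embryonic nuclear envelope, so they need localisation, regional and perturbation checks. A module floating in buffer has nothing to pull on it. I can send her the three efficiencies from the data already here.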